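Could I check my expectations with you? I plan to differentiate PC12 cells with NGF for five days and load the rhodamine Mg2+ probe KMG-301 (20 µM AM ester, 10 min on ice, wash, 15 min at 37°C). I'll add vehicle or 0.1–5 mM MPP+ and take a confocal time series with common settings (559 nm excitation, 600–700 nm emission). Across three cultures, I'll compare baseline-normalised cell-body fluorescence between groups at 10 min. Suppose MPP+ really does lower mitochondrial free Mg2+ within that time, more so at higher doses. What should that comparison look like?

This loading method is designed for living cultured cells and relies on polarised mitochondria to concentrate the cationic ester, then on esterases to trap the probe. NGF-differentiated PC12 cells have both, and loading finishes before MPP+ is added, so treatment cannot bias initial uptake.

MPP+ can subsequently depolarise mitochondria, which would release an ordinary potential-sensitive rhodamine. Hydrolysed KMG-301, however, carries a charged binding group and crosses membranes poorly, so major loss within ten minutes is unlikely. Any leakage would also deepen the decline rather than hide it.

The readout further assumes that the drug adds no competing light. Even at millimolar concentrations, MPP+ absorbs in the ultraviolet and should neither appreciably absorb at 559 nm nor contribute emission at 600–700 nm.

Because KMG-301 brightens on binding Mg2+, the stipulated decrease should appear as lower baseline-normalised fluorescence with increasing MPP+ dose. At ten minutes, vehicle should remain near 1, allowing for slight bleaching, while treated groups fall progressively below it, most clearly at 5 mM. The 0.1 mM group may be hard to distinguish from vehicle, and the highest doses may plateau. The percentage drop in fluorescence need not equal the percentage drop in free Mg2+.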